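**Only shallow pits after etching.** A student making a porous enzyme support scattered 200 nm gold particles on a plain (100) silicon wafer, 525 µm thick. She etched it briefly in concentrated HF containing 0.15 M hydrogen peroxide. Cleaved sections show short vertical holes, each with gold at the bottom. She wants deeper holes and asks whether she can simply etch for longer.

Yes, extend the etch. This peroxide level causes trouble in ultrathin silicon on oxide, where large gold particles cannot continue downward and instead cut slits sideways. Such films need about 20 mM peroxide. Her wafer offers hundreds of micrometers of silicon beneath each particle, so that cause is absent.

Use the ordinary bulk guideline, keeping the molar ratio [HF]/([HF] + [H2O2]) above 0.7, as her bath already does. Increase the time with full HF precautions, because even small skin exposures can be fatal, and cleave another piece to check the depth.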